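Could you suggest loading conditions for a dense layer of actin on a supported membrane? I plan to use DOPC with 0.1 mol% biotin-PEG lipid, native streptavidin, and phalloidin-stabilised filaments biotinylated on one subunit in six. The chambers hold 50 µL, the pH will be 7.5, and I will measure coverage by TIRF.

People usually fear that dilute filaments will fall apart, but your phalloidin takes care of that.

I would think harder about the most abundant solute, which you have yet to choose. A component present in enormous excess can steer an encounter through forces too weak to notice otherwise. For example, citrate-stabilised gold particles make lipid vesicles leak in saline but barely do so in sucrose, although the salt is there only for osmotic balance. Possibly it clumps the particles.

For you, the encounter is between actin and streptavidin, both negatively charged at this pH. In an ordinary actin buffer with 50 mM KCl, few filaments bind, probably because too few ions screen their repulsion. You could waste your stock topping up a surface that it cannot reach.

Salt controls capture as well as stray sticking, so choose it for the linker. Yours needs 0.5–1 M KCl. Don't carry that recipe over to avidin, which loads well at 50 mM and hardly at all at 1 M. Neutravidin tolerates both.

Add 10–100 nM actin through a cut tip, wait ten minutes, and repeat to a plateau, usually two to five additions. Rinse with 250–500 µL at the same salt. Since these pairings come from imaging that doesn't establish specificity, run a biotin-blocked chamber alongside. It should retain very little.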